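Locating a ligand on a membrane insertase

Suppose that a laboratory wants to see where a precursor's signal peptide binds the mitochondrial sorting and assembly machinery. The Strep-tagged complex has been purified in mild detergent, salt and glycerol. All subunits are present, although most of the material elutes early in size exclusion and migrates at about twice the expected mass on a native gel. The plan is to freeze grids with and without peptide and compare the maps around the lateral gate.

The comparison requires single complexes. This machinery can form inverted dimers in detergent, joined by barrel edge strands at their open gates. Such contacts could obscure a binding site or hide an opening caused by the peptide. Removing dimers afterward wastes protein, so the better course is to **include 200 mM arginine from extraction through affinity elution**. Its ability to reverse pairing later is unproven.

All purification is done cold, with pH checked after arginine is added.

1. Bring membranes to about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0 containing 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. Only then add detergent, either 2% GDN overnight or 2% LMNG for 1.5 hours.
2. Load the cleared extract onto Strep-Tactin. The wash contains 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine.
3. Release the complex with 2.5 mM desthiobiotin in wash buffer.
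4. Perform size exclusion in arginine-free 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, and concentrate to about 5–6 mg/mL.
5. Examine the eluate and concentrate on blue-native PAGE beside material made without arginine. Adopt the lowest dose that yields mainly monomers while retaining all subunits on SDS-PAGE.

Conversion is usually incomplete, and neither the mechanism nor the ideal dose is established. Alternative additives can be sought by monitoring unfolding and aggregation from 20 to 95 °C at 1 °C per minute, with buffer and water controls. A hit must still pass the native gel test when included from extraction, and it may work below its screening concentration.

Once the sample is mostly monomeric, divide it and add peptide to one half. Exclude remaining dimer classes from both datasets before comparing the maps.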